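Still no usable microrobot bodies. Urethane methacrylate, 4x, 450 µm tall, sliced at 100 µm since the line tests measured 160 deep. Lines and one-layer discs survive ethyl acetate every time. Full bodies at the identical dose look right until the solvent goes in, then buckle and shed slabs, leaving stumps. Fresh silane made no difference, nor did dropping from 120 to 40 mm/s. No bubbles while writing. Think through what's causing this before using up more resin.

Your slicing is most likely too coarse, leaving the layers barely joined. Lines and single discs are anchored directly to the glass, so they never test that bond, while shed slabs and surviving stumps point straight at it.

With a 4x, usable spacing can be several times smaller than the line depth suggests. Probably only the core of each long voxel crosslinks well, so layers meet at weak margins that ethyl acetate swells and splits. Slower scanning or extra power is unlikely to close that gap. The 60 µm overlap may not even be real. With an air objective, refraction turns a 100 µm stage step into roughly 150 µm in resin unless the software compensates, leaving about 10 µm.

Check the index correction, then print small 450 µm pillars in one drop at 100, 60, 40, 30, 20 and 10 µm slicing, keeping your original dose. You may need 30 µm or less, but the limit depends on the resin. Develop as usual, measure them from the side and use the coarsest spacing that reliably stays intact and near design height, since overly fine slicing can cause overgrowth. Then recover time by raising the speed as far as the pillars tolerate.

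If finely sliced pillars always fail at the same height, suspect dose loss with depth and ramp the power up for the deeper layers. If they swell or crack throughout, suspect the solvent, and develop a duplicate set in IPA or briefly in PGMEA followed by IPA. Should they hold together but remain soft, halve the hatch spacing and UV post-cure them in the final clean rinse before drying.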